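One box on a forensic analyst's screen asks how many people contributed to a DNA sample. Enter one too many in the program MaSTR, and its Simple likelihood ratio can implicate non-contributors, probably because the spare component offers extra ways to match. A count supplied as fact has changed an answer that seems to come from the data.

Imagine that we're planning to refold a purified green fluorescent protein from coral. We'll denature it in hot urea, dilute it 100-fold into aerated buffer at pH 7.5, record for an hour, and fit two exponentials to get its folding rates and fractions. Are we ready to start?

We too have typed in a count, and our estimates must bend around it. Our risk, though, is undercounting, so we may need another term. If some molecules finish their chromophores after refolding, their late signal should make folding seem slower than it is.

In jellyfish GFP, apparent maturation typically provides 10–20% of recovery, near 0.02 per minute, without deliberate reduction. For our coral protein that's only a suspicion, so let's test it. Denature a portion with 5 mM dithionite, dilute that away, and measure reoxidation, provided fluorescence returns. Then record ordinary refolding for five of those half-times and try a third exponential with a free rate. If the data support it and the rates agree, remove its amplitude before calculating folding fractions.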